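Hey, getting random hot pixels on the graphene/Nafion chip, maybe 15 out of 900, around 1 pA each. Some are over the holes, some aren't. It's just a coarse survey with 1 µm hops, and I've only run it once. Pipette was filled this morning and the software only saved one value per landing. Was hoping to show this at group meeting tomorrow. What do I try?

Rescan the same area with the same settings, saving full current traces if you can. My best bet is electrical spikes or landing transients caught by the single reading. Scattered hot pixels over solid support, where flat graphene has no proton path beneath it, make me wary of calling any of them transport yet.

If time is short, land five times each on a few hot pixels and quiet neighbours, and record a minute with the tip retracted. An oscilloscope on the amplifier output will do if the software won't save traces.

- Spikes with the tip retracted mean pickup. Close the Faraday cage, check the grounding and switch off the lamp and nearby power supplies.
- A current that decays after landing means you're sampling the charging transient. Hold for about 500 ms and average the last 100 ms.
- Erratic landings with a quiet retracted baseline suggest an unstable meniscus or a drying or dirty tip. Use a fresh pipette with filtered solution, raise the humidity and slow the approach.
- A steady current that returns at the same spot suggests a real pathway. Over a hole, it could be a wrinkle, strained rim or defect. Elsewhere, look for stray Nafion, a crack or a misaligned overlay. A wrinkle might also carry protons across intact support to a hole, probably through water beneath it. That can happen with monolayer hBN but is less certain for graphene.

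From the existing data, compare the fraction of pixels that are hot over holes with the fraction elsewhere. Similar rates favour an artefact, though 15 events is only a rough test. Plot them in acquisition order too, and look for equally large excursions of the opposite sign, which point to noise.

If any repeat, map one hole and its surroundings with steps about the size of your droplet. For repeating spots on the support, check by AFM whether they lie on a wrinkle leading to a hole, even one outside your scan. A 1 µm grid can turn a narrow line into scattered dots. It can also easily miss a small site on the second pass, so one failure to repeat isn't conclusive.

For tomorrow, show it as a preliminary survey with the hole outlines overlaid, ideally beside the repeat on the same colour scale. If you can't rerun it, label the hot pixels as unconfirmed.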